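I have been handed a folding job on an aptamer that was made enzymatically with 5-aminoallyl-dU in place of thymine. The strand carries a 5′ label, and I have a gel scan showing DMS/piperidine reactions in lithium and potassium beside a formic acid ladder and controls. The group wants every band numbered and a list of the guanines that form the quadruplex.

Before counting, I need to settle which residues give bands. My habit is to skip thymine positions, but aminoallyl-dU (X) cleaves in both of these reactions. The ladder is therefore A+G+X, and the DMS lanes are G+X. If I skipped X while counting upward, each one would push my later ladder assignments another purine toward the 3′ end.

I will list the expected fragments first, remembering that cleavage at residue n leaves n−1 labelled nucleotides. Then I will anchor on a distinctive cluster, since the shortest pieces may be missing. Bands strong only in the ladder are A, and the known sequence separates G from X.

For guanines alone, I will calculate protection as 1 − (potassium intensity / lithium intensity), after subtracting background and normalising to lane totals. An X beside a protected tract could otherwise pass for an exposed guanine.

The evidence for X cleavage is limited and qualitative, so I cannot predict band strength. If the numbering stays doubtful, I will probe a thymine version, which should lack those bands.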